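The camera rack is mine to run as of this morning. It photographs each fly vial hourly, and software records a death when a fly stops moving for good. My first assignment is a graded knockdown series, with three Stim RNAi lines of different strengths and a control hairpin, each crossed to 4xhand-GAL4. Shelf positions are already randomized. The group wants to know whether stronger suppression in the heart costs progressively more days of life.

What will the camera actually count? A fly that dies glued to the wall will be logged just like one whose heart failed. That matters because this driver damages wings when it knocks down Stim or Orai, probably through hand expression in the wing hearts. Stronger hairpins might produce worse wings and mimic a cardiac dose response, while the normal-winged controls escape the hazard. I should allow for deficits looking roughly 2.5 times too big.

So on the day each fly emerges, I will log its wing condition and snip both wings near the hinge. Controls and undamaged flies get the same cut and the same brief CO₂. For each line, I will subtract its wingless median lifespan from that of wingless controls.

Trapping is an unproven explanation, and the inflation may differ among my lines. I will give some rack space to intact siblings and take their deficit minus the clipped deficit as the wing contribution. Before calling any trend cardiac, I want to see it again with tinC-GAL4, which leaves wings healthy.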